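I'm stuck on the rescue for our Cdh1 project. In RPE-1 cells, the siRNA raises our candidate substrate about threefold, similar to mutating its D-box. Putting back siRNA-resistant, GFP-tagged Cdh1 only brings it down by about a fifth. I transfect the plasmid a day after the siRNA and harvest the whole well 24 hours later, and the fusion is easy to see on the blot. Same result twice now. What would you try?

I'd check what fraction of cells are green. RPE-1 cells take up siRNA much better than plasmid, so full rescue in a quarter of them would give about your result, even with a strong fusion band.

- If few are green, sort positive and negative cells for blotting, or immunostain the substrate and score it against GFP, with GFP alone as the control.
- If green cells still have high substrate, try 48 hours and compare G1 cells, where Cdh1 is active. Favour modest expressers, since excess Cdh1 disturbs the cycle.
- If that fails too, the tag may interfere, so try untagged Cdh1 with a separate GFP marker.

For the final figure, I'd make a doxycycline-inducible lentiviral pool and titrate Cdh1 to near endogenous levels.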